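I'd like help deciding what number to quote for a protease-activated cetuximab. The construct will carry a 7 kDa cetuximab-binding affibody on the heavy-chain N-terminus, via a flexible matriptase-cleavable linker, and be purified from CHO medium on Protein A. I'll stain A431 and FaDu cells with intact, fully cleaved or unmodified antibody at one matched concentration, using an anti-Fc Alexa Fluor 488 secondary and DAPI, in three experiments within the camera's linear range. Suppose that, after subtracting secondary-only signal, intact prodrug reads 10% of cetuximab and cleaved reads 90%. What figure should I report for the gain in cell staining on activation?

The comparison you want is cleaved over intact, 90/10, with cetuximab showing how complete the recovery is. A tethered 7 kDa domain might obstruct EGFR partly through bulk, although a flexible linker should let a non-binding domain swing aside. Even if bulk explained all the masking, cleavage would still produce the same measured gain. You would need an irrelevant affibody control only to attribute the masking to specific recognition.

Saturation matters more for what the number means. Cetuximab binds at roughly 1 nM or tighter, so at an illustrative 10 nM it occupies about 90% or more of the receptors, while a prodrug with an apparent dissociation constant of 100 nM occupies about 10%. A hundredfold affinity shift can thus give a ninefold staining difference. Antibody can also run short: 100,000 A431 cells with roughly two million receptors each carry about 0.3 pmol of EGFR, against 1 pmol of antibody in 100 µL at 10 nM, or just 0.1 pmol at 1 nM. FaDu cells carry fewer receptors, so the ratios may differ. These effects tie the figure to your conditions without invalidating it.

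Some of the intact signal could also come from cleavage in culture or during staining. An hour or so of staining offers little opportunity, especially in the cold, with cellular matriptase largely inactive or inhibitor-bound. Days in CHO medium offer more, and Protein A would retain clipped antibody, which a reducing gel would reveal if substantial. Either would make your gain an underestimate of the ideal construct's performance.

Report an approximately ninefold increase in cell staining on activation, from 10% to 90% of the cetuximab signal. State the antibody concentration and staining conditions, and give the ratio and its spread separately for each line. An affinity shift would require a titration.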